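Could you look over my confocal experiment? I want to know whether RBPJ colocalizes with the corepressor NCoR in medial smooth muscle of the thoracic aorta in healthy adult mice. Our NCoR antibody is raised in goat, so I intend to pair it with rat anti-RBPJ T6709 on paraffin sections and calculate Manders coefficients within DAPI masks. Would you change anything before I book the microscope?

Check the RBPJ antibody first, since overlap means little if one channel misses its protein. In unstressed adult mouse heart, T6709 shows next to nothing where a total-RBPJ antibody stains readily. Its signal becomes strong after injury, although total staining hardly moves. My own view is that it favours RBPJ in the Notch-activated complex, which would make it a poor choice for finding RBPJ beside a corepressor. Not every lab sees the same pattern, though, and aorta could go either way.

1. Stain serial sections of your healthy aortas with T6709 and Cell Signaling's rabbit monoclonal for total RBPJ. For the latter, start with heat retrieval at pH 9, 5% BSA and a 1:300 dilution overnight at 4 °C.
2. Include knockout tissue if you have any, plus a no-primary section, which will also reveal elastin autofluorescence.
3. Look for distinct, specific signal in medial nuclei.

Keep T6709 only if it meets that standard too. Otherwise, pair the rabbit antibody with your goat anti-NCoR, use cross-adsorbed donkey secondaries, and calculate the coefficients from those images.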